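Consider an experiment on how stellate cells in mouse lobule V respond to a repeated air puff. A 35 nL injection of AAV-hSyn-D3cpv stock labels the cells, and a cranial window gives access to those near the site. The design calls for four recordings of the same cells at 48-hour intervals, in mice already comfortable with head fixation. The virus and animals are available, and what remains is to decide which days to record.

Expression in these cells does not simply rise to a harmless plateau. They become bright enough by days 3–4, typically reach 50–100 μM indicator, and later develop axonal blebs, dying within another 2–4 days. Useful data therefore come from an interval with two ends. The customary three-week wait considers only the first end and can miss the second by one to two weeks.

Call injection day 0. Brightness and about three days of surgical recovery put the earliest recording, E, at about day 4.

The interval closes around day 6, or around day 12 if 15% mannitol is given intraperitoneally at 30 mL/kg, 15 minutes before the virus. Since animals vary, take a conservative deadline D of day 5 or day 10, respectively.

With n sessions spaced s days apart and starting on day t, the last falls on t + (n − 1)s. Requiring this to be no later than D gives:

E ≤ t ≤ D − (n − 1)s.

Here (n − 1)s is 6. Without mannitol, t would have to be −1 or earlier, which is impossible. With it, t = 4, giving days 4, 6, 8 and 10 with no slack. Dropping one session would buy a margin. Training cannot fit beforehand unless it precedes injection, so implant the headplate in an earlier surgery.

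D is the least certain term. It rests on limited evidence, and titer, distance from the site and window timing may shift it. Measure it in a pilot by taking stacks of the same cells every two to three days from day 3. Set D two to three days before the first beaded axon, swollen soma or missing cell.

Finally, verify that D held. Repeat stacks at every session and around day 13, and flag recordings that shortly preceded damage. Inspect unimaged fields too, since damage there argues against the laser as the cause. Moderate brightness and normal resting calcium cannot replace these checks.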